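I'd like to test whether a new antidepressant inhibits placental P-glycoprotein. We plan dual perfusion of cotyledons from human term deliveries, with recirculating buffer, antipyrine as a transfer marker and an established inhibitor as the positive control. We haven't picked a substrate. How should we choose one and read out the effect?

Best answer: Whenever transfer across a tissue stands in for pump activity, ask whether the substrate can get around the pump, because a shortcut makes inhibition look weaker than it is. Digoxin probably has one in mouse placenta, through gap junctions linking the two syncytial layers between which P-glycoprotein sits. That is why mouse work needs something bulky and lipophilic, such as paclitaxel, plus binding measurements.

This shortcut requires a second syncytium on the maternal side of the pump. Your tissue is human and has just one, with P-glycoprotein directly facing the maternal perfusate, so junction width places no constraint on your choice.

Use a conventional substrate such as digoxin. Compare its fetal-to-maternal ratios under vehicle and antidepressant, and judge the change against your positive control, since mouse effect sizes don't apply to human term tissue.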